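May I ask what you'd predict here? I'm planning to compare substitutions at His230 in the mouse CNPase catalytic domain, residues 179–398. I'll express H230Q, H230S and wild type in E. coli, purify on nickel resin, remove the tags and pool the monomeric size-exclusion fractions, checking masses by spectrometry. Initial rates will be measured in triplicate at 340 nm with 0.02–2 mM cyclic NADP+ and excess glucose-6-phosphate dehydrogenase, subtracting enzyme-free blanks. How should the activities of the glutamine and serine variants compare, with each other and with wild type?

My first thought is that both variants will be nearly dead. His230 belongs to one of the two H-x-T/S-x motifs that define this enzyme family. It acts as the general acid that protonates the leaving oxygen, while His309 activates the attacking water. Glutamine can preserve some bulk and hydrogen bonding, and serine leaves room for water, but neither can take over histidine's proton transfer. So the apparently gentler glutamine substitution shouldn't buy much.

Could the activity instead disappear because the proteins misfold? That would spoil the interpretation, but it would require a small polar substitution in a solvent-accessible cleft to wreck the domain while leaving it soluble and monomeric. His230 isn't a core packing residue, and you are collecting the monomer peak, which excludes aggregates. A badly unfolded chain would also elute differently from wild type. Provided the peaks line up, as I expect they will, I see little reason to blame folding.

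The excess dehydrogenase should keep coupling from limiting the wild-type rate, and your blanks remove spontaneous hydrolysis, which matters most for the slow variants.

So the first reading holds. Wild type should give a clear, saturable rate, while H230Q and H230S should both be down by orders of magnitude, as a rough estimate a thousandfold or more. They will probably sit at or near the blank, too low to rank reliably or fit for Km, because both lack the catalytic histidine.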